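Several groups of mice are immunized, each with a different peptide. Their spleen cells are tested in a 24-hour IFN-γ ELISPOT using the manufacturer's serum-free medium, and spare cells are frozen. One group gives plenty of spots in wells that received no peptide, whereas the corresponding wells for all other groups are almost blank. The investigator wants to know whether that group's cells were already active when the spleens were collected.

**Do the blank groups establish activation in vivo?**

No. Proprietary medium can itself stimulate cells primed by one immunogen while leaving other groups quiet.

**What should be run next?**

Divide each mouse's thawed cells between the original medium and base RPMI lacking serum or added protein, which supports 24-hour recall. Include no-peptide, irrelevant-peptide and matching-peptide wells in both.

**Which outcome implicates the medium?**

Background returns only in the original medium, while matching-peptide minus no-peptide counts hold up in RPMI. Switch all groups to RPMI in that case. Evidence is limited, so let this comparison decide.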